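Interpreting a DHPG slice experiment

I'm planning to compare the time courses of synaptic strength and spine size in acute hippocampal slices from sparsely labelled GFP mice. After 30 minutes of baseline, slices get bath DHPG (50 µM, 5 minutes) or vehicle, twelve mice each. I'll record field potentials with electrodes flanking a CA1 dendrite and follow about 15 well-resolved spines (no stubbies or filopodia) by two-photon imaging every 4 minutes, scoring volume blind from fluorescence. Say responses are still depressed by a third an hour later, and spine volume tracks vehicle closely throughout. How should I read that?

Using spine size as a proxy for strength rests largely on mushroom and thin spines of pyramidal neurons, often stimulated individually. It relies on GFP filling the head freely, the head being distinguishable from the shaft, and the imaged spine actually receiving the stimulus. Your well-resolved CA1 spines meet the optical requirements, and bath DHPG reaches essentially all of them.

You might worry that the field potential samples different synapses from those you image. To hide shrinkage, your spines would have to be systematically spared across twelve mice, which is unlikely with flanking electrodes and bath application. Excluding stubbies and filopodia limits the scope only modestly.

Sensitivity is the other concern. Shrinkage of a few percent could escape you, but anything approaching a third should be obvious, since integrated fluorescence reports volume even below the diffraction limit.

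I would read this as a real dissociation: DHPG produces lasting synaptic depression without appreciable shrinkage of these spines within the hour. That makes sense, because AMPA receptor internalisation or reduced transmitter release can weaken a synapse without shrinking its head. Report the confidence interval on the volume difference, and leave open both the site of depression and any later structural change.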